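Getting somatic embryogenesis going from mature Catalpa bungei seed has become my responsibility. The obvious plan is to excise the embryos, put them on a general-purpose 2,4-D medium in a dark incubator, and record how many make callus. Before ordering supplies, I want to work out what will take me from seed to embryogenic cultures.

What matters most is the first hormone mix. With mature embryos of family 12–13, 2,4-D and scant cytokinin lead only to brown callus that cannot be maintained. Benzyladenine (BA) at 1.5–2.0 mg/L with a little naphthaleneacetic acid (NAA) gets green callus from slightly over half. Cytokinin dominance is the likely explanation, though 2,4-D itself could be at fault. Swapping the entire recipe covers me either way.

My starting point is therefore MS, 1.5 mg/L BA and 0.2 mg/L NAA. Since my seed may be from another family, I will also include 1.0 and 2.0 mg/L BA and look for greening with little browning at 20 days.

I am less sure about lighting, but I would bet on 16-hour days over the dark incubator.

Afterward, green callus needs DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Whatever turns yellow-green goes back onto MS with those hormones at 1.5, 0.2 and 0.1 mg/L. I will order both basal media and all three hormones, and scale up once embryos follow.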